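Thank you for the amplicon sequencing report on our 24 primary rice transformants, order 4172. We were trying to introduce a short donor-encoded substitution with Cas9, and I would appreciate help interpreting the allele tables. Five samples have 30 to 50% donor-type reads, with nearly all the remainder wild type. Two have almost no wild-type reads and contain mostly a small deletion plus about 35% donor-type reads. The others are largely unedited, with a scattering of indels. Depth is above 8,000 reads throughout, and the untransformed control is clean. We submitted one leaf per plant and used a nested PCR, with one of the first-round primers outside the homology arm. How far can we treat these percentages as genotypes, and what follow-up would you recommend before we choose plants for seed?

Please treat these percentages as a screen rather than as genotypes. Nested PCR can distort allele ratios regardless of depth, and one leaf may not represent the germline. Randomly integrated donor can also contribute reads through template switching or carryover into the second round, which your untransformed control cannot reveal.

The two plants with almost no wild type are your best candidates, since Cas9 clearly worked and they may carry one substituted and one deleted allele. The other five could be heterozygous or chimeric, but the scarcity of indels makes donor contamination of the amplicon a real possibility.

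For all seven, extract DNA separately from two or three tillers, ideally using flag leaves. Run a single PCR of about 30 cycles with both primers outside the homology arms, then Sanger sequence it. Include wild-type DNA spiked with donor at roughly single-copy level, and put that mixture through your original nested protocol too. A balanced substitution signal in every tiller supports a heritable edit, variation suggests chimerism, and disappearance suggests an artefact.

Keep all seven meanwhile, and harvest panicles separately. Genotype about 24 T1 seedlings per confirmed plant, or more for chimeras, looking for substitution homozygotes that lack Cas9 and stray donor. Sequence across both arms in those you keep.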